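To learn which stage of an artificial network most resembles a patch of auditory cortex, researchers compare their responses to the same sounds. The winning layer can hold across listeners yet change with the metric, because one metric reweights the network's features and another takes them as they come.

Molecular modellers meet their own false consensus. Repeated simulations of a circular peptide can deliver one wrong shape because none crosses the barrier around it. Changing the protocol can free the molecule. Whether one adds listeners or runs, the method's contribution goes along unexamined.

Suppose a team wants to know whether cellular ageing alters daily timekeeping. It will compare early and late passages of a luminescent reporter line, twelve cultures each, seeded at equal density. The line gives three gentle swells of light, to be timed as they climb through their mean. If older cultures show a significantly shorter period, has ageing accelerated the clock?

One yardstick serves for every culture, so their agreement cannot vouch for the yardstick. The cultures are the listeners, and the upward crossing is the metric. If the final swell merely rises more abruptly in older cells, a difference in form could be published as a difference in speed.

Such distortions probably explain why weak rhythms can appear significantly faster by one estimator and significantly slower by another. The team should use one time window to obtain five periods, from a damped cosine fit, peaks, troughs, upward crossings and downward crossings. Modellers can pool protocols to find a recurring shape, but averaging these periods would bury contradictions, so each needs its own test. If all point toward shortening, report that with the range of sizes. If significant results disagree in sign, the effect of ageing is still unsettled.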